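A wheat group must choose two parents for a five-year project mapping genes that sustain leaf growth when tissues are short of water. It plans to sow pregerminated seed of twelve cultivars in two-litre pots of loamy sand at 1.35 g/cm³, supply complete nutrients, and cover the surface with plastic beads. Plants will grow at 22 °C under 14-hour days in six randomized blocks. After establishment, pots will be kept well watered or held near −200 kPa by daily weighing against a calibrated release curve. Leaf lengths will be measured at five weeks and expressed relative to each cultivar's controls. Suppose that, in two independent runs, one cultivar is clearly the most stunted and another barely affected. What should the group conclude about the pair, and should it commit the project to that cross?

Let us first work out what these plants experience. Each pot holds 2.7 kg of soil, and at −200 kPa a loamy sand has very roughly 30 to 60 mL of extractable water left. A five-week plant could transpire that much in a day. Larger cultivars may therefore dry their pots further between weighings, while each top-up wets only part of the soil. The beads limit evaporation and the feeding makes nutrient exhaustion unlikely, but neither equalizes the stress.

Next we compare the suction with its mechanical effect. The nominal 0.2 MPa is modest beside a leaf osmotic pressure of roughly 1 MPa or more, so tissues could stay fairly well hydrated. Yet that suction also pulls the grains together. With about a fifth of the pore space filled, we gain roughly 40 kPa of binding stress, which friction could turn into a penetrometer resistance of around 1 to 2 MPa. The moderate bulk density keeps wet controls easy to penetrate, but does not prevent this hardening. Impeded wheat roots can signal leaves to slow their growth even when water is adequate.

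The stunted cultivar might thus be sensitive to hard soil, while the other might penetrate it well or simply use less water. Expressing length relative to controls cannot separate these explanations, because the controls are both wetter and softer. Two runs make chance unlikely, but repeat the same confounding.

We can conclude that the pair differs reproducibly in this drying soil, but I am fairly confident that committing now carries a substantial risk of mapping the wrong trait. The group should first make two checks. It should compare the pair in a large volume of loose vermiculite, which stays weak as it dries, at matched, measured leaf water deficits. It should also compare them in well-watered, aerated sand loaded to match the dry soil's strength. The cross is justified if the contrast persists under water deficit and is not largely reproduced by impedance alone.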